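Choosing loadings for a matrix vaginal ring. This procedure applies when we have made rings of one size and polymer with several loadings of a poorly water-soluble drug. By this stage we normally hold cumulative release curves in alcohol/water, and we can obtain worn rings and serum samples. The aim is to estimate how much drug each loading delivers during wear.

1. Run aqueous release tests too, and treat overlapping curves as a warning. The vagina holds only about 0.5–0.75 mL of fluid, which can apparently saturate despite continuous absorption. Extra loading then adds almost nothing, so sink or square-root scaling overpredicts delivery.
2. Subtract residual drug from initial content in worn rings of at least two loadings. Similar losses, far below sink release and with most drug remaining, support a ceiling. This check matters because the evidence is limited, and vessels can saturate when the body does not.
3. Fit each sink curve as P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), with B = loading − P0 − A, to separate burst, fast and slow release.
4. Keep the amounts fixed, divide both rates by (1 + γ), and solve for the γ matching mean loss at removal. Do this separately for every loading, because a shared factor cannot produce a plateau.
5. Interpolate γ only between tested loadings, and predict a withheld loading to check the relationship.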